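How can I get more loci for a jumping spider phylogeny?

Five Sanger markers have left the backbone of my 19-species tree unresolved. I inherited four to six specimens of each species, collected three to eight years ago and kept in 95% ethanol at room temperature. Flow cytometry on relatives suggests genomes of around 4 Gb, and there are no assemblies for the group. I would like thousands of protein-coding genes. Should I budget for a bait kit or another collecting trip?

Extract RNA from a few of the spiders you already own, including an eight-year-old one. People tend to write such material off, yet it can deliver a few thousand shared single-copy orthologs, with BUSCO recovery approaching 90%. Dehydration probably slows the decay. Baits would confine you to their targets, and a trip costs a season.

1. Keep a voucher, then blot another individual dry and grind it whole over liquid nitrogen.
2. Use 900 µl of TRIzol, with 8 µl of glycogen as carrier.
3. Pick the best Bioanalyzer Pico size profiles. Integrity scores mislead because many arthropods have naturally split 28S rRNA.
4. Make low-input amplified cDNA and Nextera XT libraries, bead-select 500–700 bp, and read 250 bp from both ends.
5. Run rnaSPAdes and CD-HIT at 90% identity, discard prey and microbial sequences, and predict coding regions.
6. Search arachnid OrthoDB groups with HaMStR below E = 1e-20. Retain alignments of at least 200 amino acids with at most 50% missing data.

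Individual specimens may fail, so see how many complete BUSCOs your pilot gives. Buy baits or travel only for species that keep failing.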